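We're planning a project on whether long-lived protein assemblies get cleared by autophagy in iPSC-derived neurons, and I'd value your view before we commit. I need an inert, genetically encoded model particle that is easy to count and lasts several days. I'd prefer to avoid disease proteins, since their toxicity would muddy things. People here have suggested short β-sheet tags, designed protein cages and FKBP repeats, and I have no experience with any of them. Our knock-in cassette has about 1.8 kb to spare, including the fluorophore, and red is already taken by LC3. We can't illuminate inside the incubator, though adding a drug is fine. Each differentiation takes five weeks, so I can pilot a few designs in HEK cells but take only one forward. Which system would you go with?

I'd use a designed cage, such as the 60-subunit I3-01 or its derivative mi3, fused to HaloTag. At about 1.55 kb it fits, and it should give stable, uniform particles. A far-red ligand pulse marks one cohort, so new synthesis won't obscure clearance.

β-sheet tags such as Y15 can give larger puncta, but these seem to need an oligomeric partner such as tetrameric Azami-Green, vary in size and may stress neurons. FKBP repeats are better if you specifically want drug-triggered aggregates, but only three fit beside GFP, and disassembly can masquerade as clearance.

In HEK cells, pilot the cage in both fusion orientations, with an mEGFP cage as the fallback. Label with 100 nM JF646 ligand for 30 minutes, wash, and chase with a nonfluorescent blocker. Choose the design with uniform spots and no p62 accumulation at low expression. Count in fixed cells, since single cages diffuse quickly.

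In neurons, sample at days 0, 1, 3 and 7. Ligand-bound HaloTag resists lysosomal digestion, so score LAMP1-positive spots separately and measure the released Halo fragment by in-gel fluorescence. Confirm autophagy dependence with ULK1 inhibition or FIP200 knockdown.

The main risk is that an inert cage is cleared only slowly, so include Torin1 (250 nM) as a positive control. Before committing five weeks, check for particles in the edited iPSCs, and use CAG if you need a promoter, since CMV often silences.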